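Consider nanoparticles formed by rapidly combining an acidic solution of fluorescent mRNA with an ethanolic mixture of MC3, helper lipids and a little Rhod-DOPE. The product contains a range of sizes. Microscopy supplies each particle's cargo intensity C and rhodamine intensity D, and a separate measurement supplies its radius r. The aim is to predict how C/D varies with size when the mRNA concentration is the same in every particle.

Conventionally one writes D ∝ r², giving C/D ∝ r, but this presumes that the dye stays outside. During assembly, protonated lipid gathers anions, including mRNA and probably Rhod-DOPE. Each added unit of core volume then brings a fixed amount of both. Hence C ∝ r³, D ∝ r³, and C/D is constant. A labelled PEG-lipid remains at the surface and retains r².

Eliminating r gives a test: log D against log C has slope 1 for volume labelling and 2/3 for surface labelling. Run it, since core capture is inferred from scaling alone.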